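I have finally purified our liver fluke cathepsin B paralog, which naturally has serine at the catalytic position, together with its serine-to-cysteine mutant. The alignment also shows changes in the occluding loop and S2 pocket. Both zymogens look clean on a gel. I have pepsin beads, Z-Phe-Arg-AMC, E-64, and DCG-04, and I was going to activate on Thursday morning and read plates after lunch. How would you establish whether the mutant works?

Compare the mutant with its identically treated parent immediately after brief activation, because it could digest itself before lunch. Sample the pepsin reaction densely over the first few minutes, add 10 µM pepstatin A, remove the beads, and read initial slopes.

Call it active if cleavage reproducibly rises with processing and concentration while the parent and a pepsin-only mock stay at background. Check by gel that the processed parent survived. Don't require E-64 inhibition or DCG-04 labeling, since the remaining substitutions may impair binding. Precedent is thin, so measure sensitivity separately.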